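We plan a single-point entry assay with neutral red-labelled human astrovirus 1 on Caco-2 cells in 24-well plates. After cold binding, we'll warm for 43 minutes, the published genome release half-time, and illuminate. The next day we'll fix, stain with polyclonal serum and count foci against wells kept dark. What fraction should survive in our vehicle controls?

A published time is worth questioning, because it carries the imprint of whatever ended the measurement and may fail with a different ending. If you were neutralizing live cultures with serum, 43 minutes would be too short. Half-escape then takes about two hours, perhaps because antibody obstructs entry in progress.

Any such delay needs antibody to be present during infection, and yours touches only fixed cells. You stop the assay with light, which inactivates virus that has not yet released its genome. That is the very event, in the same virus and cells, that the 43 minutes describes. Expect roughly half as many foci as in the dark wells, and go ahead with the interval you have chosen.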